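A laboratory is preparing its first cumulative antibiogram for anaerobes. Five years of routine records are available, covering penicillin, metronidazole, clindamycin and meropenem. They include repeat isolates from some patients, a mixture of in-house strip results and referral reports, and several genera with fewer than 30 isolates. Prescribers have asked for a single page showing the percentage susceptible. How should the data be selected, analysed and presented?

Pool the five years, keep the first isolate of each species per patient, and report percentage susceptible with the number tested for each drug. CLSI M39 is the usual guide.

For selection and analysis:

- Include final, verified diagnostic results only, and update old organism names before removing duplicates. Choose first isolates regardless of site or susceptibility.
- Reinterpret MICs using one current breakpoint table, since criteria may have changed. Exclude category-only results unless their breakpoints were equivalent.
- Compare strip and referral results before pooling, and count isolates tested by both once, preferring the reference result. Referred isolates are often the unusual ones, so check how much including them changes the figures.
- Strips can read penicillin MICs too low in fastidious anaerobes and Capnocytophaga, inflating the percentage susceptible by an uncertain amount. If isolates were stored, have a random sample of the strip-susceptible ones retested by agar dilution, since confirming only resistant ones cannot reveal missed resistance.
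- Flag drugs tested only selectively, because this can exaggerate resistance.
- Review unexpected metronidazole or meropenem resistance. Inadequate anaerobiosis commonly causes false metronidazole resistance.
- Compare early and late years. If susceptibility has clearly shifted, use the recent period where numbers allow.

On the page, put organisms in rows and the four drugs in columns. Useful rows are Bacteroides fragilis, other Bacteroides and Parabacteroides, Prevotella, Fusobacterium, Clostridium excluding C. difficile, Gram-positive anaerobic cocci and Cutibacterium. Mark intrinsic resistance, such as Cutibacterium with metronidazole, as R, and distinguish it from not tested or no breakpoint.

For groups below 30, combine organisms only where their expected susceptibility is similar. Otherwise omit them, or give counts such as 12 of 14 with a caution. Even 27 of 30 has a 95% confidence interval of roughly 74 to 97%. Avoid an overall anaerobe percentage, which mostly reflects the species mix.

A footnote should state the dates, methods, breakpoint version and duplicate rule, and that unconfirmed strip results may overstate penicillin susceptibility in fastidious organisms. Keep CLSI intermediate results out of the susceptible figure, whereas EUCAST I results can be included if labelled as requiring increased exposure. Before release, have an antimicrobial pharmacist and a prescriber read the draft, and save the extraction rules for the next update.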